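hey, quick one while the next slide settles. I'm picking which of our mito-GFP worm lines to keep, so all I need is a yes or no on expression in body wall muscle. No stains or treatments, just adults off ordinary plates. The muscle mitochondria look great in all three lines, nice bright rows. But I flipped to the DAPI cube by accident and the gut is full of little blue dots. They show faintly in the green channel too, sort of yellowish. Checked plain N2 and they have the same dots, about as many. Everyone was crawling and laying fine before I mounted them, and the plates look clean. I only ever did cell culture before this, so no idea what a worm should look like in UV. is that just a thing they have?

Yes, that's just a thing they have. The dots are gut granules, lysosome-related organelles in the intestinal cells. They naturally glow blue under UV and usually show up faintly yellowish through a GFP filter, especially a long-pass one. Seeing about as many in N2 confirms that they have nothing to do with your transgene.

Bright rows in body wall muscle are just what muscle mito-GFP should look like, so all three lines get a yes. Carry on scoring in the green channel, and if you need a tiebreaker, keep the line with the most even expression from worm to worm.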